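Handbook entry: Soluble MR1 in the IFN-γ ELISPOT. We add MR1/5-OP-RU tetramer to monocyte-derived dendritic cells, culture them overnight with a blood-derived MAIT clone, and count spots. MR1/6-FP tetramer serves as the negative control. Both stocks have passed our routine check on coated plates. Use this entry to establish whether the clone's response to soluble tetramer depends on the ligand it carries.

1. Titrate both tetramers with dendritic cells present, at matched concentrations from 0.01 pM to your highest intended dose. MR1/6-FP that is silent on plastic can stimulate at high doses here. Coated plates test direct recognition, whereas dendritic cells take up the reagent.

2. Use dendritic cells plus clone, without tetramer, as background. Plot 6-FP separately, because subtracting it would conceal an upturn.

3. Work where 5-OP-RU gives a clear, unsaturated response and 6-FP matches background. Expect half-maximal activation around 0.2–1 pM, so doses borrowed from cell lines can be several hundredfold too high.

4. Fit spots = bottom + (top − bottom)/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. If 6-FP never plateaus, record where it leaves background, since its EC50 would be unreliable.

5. Follow up any rise with coated tetramer, wells lacking dendritic cells, and anti-MR1 versus isotype across doses. The cause is unknown and the evidence comes from one clone, so establish the onset and size for yours.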